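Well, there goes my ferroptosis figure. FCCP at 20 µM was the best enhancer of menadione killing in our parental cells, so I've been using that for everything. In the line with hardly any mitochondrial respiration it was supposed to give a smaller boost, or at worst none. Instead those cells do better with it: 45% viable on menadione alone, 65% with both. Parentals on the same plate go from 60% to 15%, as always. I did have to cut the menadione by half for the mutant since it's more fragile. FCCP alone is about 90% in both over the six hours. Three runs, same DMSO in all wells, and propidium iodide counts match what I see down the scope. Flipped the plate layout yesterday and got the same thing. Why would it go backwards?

My best bet is that FCCP has opposing effects, and the mutant keeps only the protective one. In parentals, uncoupling drains ATP and the NAD(P)H needed to withstand menadione. The mutant has little respiration to uncouple, but collapsing its remaining membrane potential could limit mitochondrial calcium uptake and permeability transition. The reversal looks real, since independent effects predict about 40% viability.

Next, 20 µM is high enough to acidify the cytosol and disturb lysosomes, which could alter oxidative killing. Titrate from 0.25 to 20 µM alongside TMRM, and compare BAM15 at 1 to 10 µM. Protection that tracks depolarization with both points to mitochondria. If only high FCCP protects, switch to the lowest depolarizing dose.

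The halved menadione could also matter, because the mode of death changes with dose. Run both doses in both lines first, as that takes one plate, and add a 24-hour reading to see whether death is merely delayed. If the mutant is still protected, try parentals with antimycin A to test whether losing respiration reproduces it.

You may still have a figure, but menadione often kills without ferroptosis. Check for rescue by 1 µM ferrostatin-1 in both lines, with RSL3 as a positive control. If it rescues only RSL3, call this oxidative death and build the ferroptosis figure around RSL3 or erastin.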